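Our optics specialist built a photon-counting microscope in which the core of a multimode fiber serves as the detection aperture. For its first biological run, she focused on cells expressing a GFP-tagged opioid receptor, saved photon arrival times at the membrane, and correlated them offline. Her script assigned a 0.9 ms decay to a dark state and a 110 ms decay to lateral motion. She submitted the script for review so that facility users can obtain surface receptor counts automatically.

The fiber core acts as a confocal pinhole, so this instrument also sees a micrometer or so into the cell. Receptors on internal membranes can cross that volume in about a millisecond, with no cleaved GFP involved. The script would turn their motion into an excessive dark fraction and include them in the surface count.

Change its model to:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·g2D + f·g3D] + G∞

Use g2D = 1/(1 + τ/τslow) and g3D = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], fixing the focal aspect ratio s by calibration. Fit the apparent number N, dark fraction T, fast fraction f, offset G∞ and all three times. Seed τT at 5–10 µs and bound it well below τfast.

Before release, install a fiber with twice the core diameter, confirm with dye that the volume grew, and remeasure several cells. If the early decay moves later, it is diffusion. If it stays, her dark state stands. The evidence across proteins is narrow, so users should repeat this for each construct. The output should also state that taking 1 − f as the surface share assumes equal brightness.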